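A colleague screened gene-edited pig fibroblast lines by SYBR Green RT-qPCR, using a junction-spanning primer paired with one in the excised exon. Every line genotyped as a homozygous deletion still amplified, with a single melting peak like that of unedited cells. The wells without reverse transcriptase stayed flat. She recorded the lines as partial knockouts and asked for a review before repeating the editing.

These data do not yet justify that label. Transcribed retrocopies, which are genomic insertions of spliced mRNA, can preserve both primer sites and amplify in complete knockouts. Their products may melt indistinguishably, and they require reverse transcriptase just as the real message does.

She should first query pig assemblies with the spliced sequence and align any intronless hits. Next, she should clone the knockout product and sequence several clones, lengthening the amplicon if it covers no distinguishing bases. Variants matching a copy's locus explain that signal without any editing failure. Parental sequence would warrant checking genotypes and contamination.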